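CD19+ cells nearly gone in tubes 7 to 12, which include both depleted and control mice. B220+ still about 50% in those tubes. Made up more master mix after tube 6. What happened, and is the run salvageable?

The CD19 antibody was almost certainly left out of the second master mix, or added at the wrong volume or from the wrong vial. The loss starts with the new mix and affects controls, and 50% B220+ is normal for spleen. The run is probably salvageable.

1. Plot CD19 against B220 for a control from each mix. CD19 at unstained levels suggests omission, while a dim shift suggests too little antibody. Check other channels on that laser against time to exclude an instrument fault.
2. If cells remain, add CD19 at the usual concentration to one affected control for 20 to 30 minutes at 4°C, wash and rerun. If the signal returns, do the rest. Fixed cells may stain less well.
3. Otherwise, gate all twelve tubes on B220, excluding CD3, NK1.1 and CD11c positive cells where your panel allows, because some T cells, NK cells and plasmacytoid dendritic cells express B220. Use tubes 1 to 6 to check agreement with CD19, and report the changed gate.

If the depletion targeted B cells, 50% B220+ in the depleted mice needs its own explanation, since missing CD19 antibody wouldn't cause that. Compare them with any depleted mice in tubes 1 to 6, and check sample identities and dosing records.

Next time, make one mix for all tubes with 15% extra.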